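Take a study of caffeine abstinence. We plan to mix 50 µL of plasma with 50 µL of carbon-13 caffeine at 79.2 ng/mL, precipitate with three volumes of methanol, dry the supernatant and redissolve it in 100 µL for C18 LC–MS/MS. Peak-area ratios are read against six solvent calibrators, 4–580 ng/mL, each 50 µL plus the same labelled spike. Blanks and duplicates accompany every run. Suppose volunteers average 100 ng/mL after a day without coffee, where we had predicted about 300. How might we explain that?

The plasma samples differ from the calibrators in undergoing precipitation and drying and in containing material that suppresses ionisation. To turn 300 ng/mL into 100, these effects would have to remove two-thirds of the caffeine signal relative to the labelled standard.

However, the label is added before precipitation, and caffeine's weak, reversible protein binding allows rapid equilibration. Both forms suffer the same losses. Carbon-13 caffeine also co-elutes with caffeine, so suppression cancels in the ratio. Any residual bias is probably a few percent, far short of threefold.

The volumes cancel too. Samples and calibrators each contain 50 µL of material and 3.96 ng of label, so the final volume is irrelevant and no dilution correction is needed. The reading also lies comfortably within the calibrated range.

The measured 100 ng/mL is therefore probably real, and the prediction too high. As a rough illustration, a starting level of 8,000 ng/mL falls to about 290 in 24 hours with a five-hour half-life, but to about 100 with a 3.8-hour half-life. Such ordinary variation in CYP1A2 activity, including induction by smoking, would suffice, as would lower intake or about eight more hours since the last cup. Intake histories and two timed samples per volunteer would distinguish these explanations.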